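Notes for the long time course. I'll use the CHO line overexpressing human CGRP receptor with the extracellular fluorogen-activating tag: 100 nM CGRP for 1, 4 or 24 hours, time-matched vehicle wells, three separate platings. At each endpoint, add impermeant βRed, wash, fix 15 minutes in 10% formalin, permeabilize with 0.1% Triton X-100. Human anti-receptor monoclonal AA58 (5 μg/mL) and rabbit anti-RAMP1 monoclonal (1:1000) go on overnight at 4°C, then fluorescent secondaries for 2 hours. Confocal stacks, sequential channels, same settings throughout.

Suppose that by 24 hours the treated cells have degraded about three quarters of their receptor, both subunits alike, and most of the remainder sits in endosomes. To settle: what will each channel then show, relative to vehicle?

Let's start with what each probe can reach. We add impermeant βRed to live cells at the endpoint, so it reports surface receptor. The antibodies go on after permeabilization, so they also see endosomes.

Could we be labelling hamster components? That background wouldn't cancel in a ratio: if it were 10% of the vehicle signal, a true 25% would read as about 33%. But βRed is nearly dark until it binds its tag, and we have monoclonals against an overexpressed target, so background is unlikely to hide a fourfold loss. Parental CHO cells would give us the value to subtract.

What else differs from vehicle? Only treated cells contain CGRP, which could mask the AA58 epitope if fixed in place. To matter greatly, it would have to remain on much of the surviving receptor. Most of that is in endosomes, where acidification favours peptide release and breakdown, so we expect a modest effect. AA58 falling well below RAMP1 would flag it.

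So we expect both antibody channels at roughly a quarter of vehicle, integrated over whole cells, with overlapping intracellular puncta replacing the membrane outline. Individual puncta may still be bright. βRed should fall further, to roughly a tenth of vehicle or less, leaving a faint rim and unlabelled endosomes.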